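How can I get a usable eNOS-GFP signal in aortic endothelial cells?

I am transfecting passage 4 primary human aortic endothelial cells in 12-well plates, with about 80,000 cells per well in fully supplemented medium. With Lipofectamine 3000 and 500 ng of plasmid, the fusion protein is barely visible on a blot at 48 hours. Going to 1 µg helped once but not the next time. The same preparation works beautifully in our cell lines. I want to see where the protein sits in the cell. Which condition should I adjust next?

Best answer: Add the TBK1/IKKε inhibitor MRT67307 at 5 µM immediately before your complexes, and keep it present for about 24 hours. Expect around four to five times more protein, even in your supplemented medium. These cells probably detect the plasmid through cGAS–STING and answer with an interferon response that suppresses it, which would explain why raising the dose is so erratic.

Cut the DNA to 2.5 µg per million cells, which is 200 ng for your wells. Mix it with 0.4 µL P3000 in 100 µL Opti-MEM, combine with 1.5 µL Lipofectamine 3000 in another 100 µL, and wait 10 minutes.

Rinse after 4 hours, or earlier if the cells look stressed, because the drug will not protect them from the complexes. **The replacement medium must also contain 5 µM MRT67307.** Neither pretreatment nor those first 4 hours alone will work. Change to drug-free medium at 24 hours and fix at 48. Expression lasts through that day.

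Support for this comes mostly from bulk blots, so count GFP-positive cells yourself, blot against an untreated transfection, and confirm normal localization and response to VEGF.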